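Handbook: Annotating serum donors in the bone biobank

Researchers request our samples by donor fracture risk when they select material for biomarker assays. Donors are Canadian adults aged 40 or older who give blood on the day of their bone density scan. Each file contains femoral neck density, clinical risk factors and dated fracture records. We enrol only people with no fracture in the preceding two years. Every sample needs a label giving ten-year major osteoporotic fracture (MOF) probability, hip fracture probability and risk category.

1. Count each donor's distinct, clinically diagnosed low-trauma fractures, omitting the skull, neck, hands, ankles and feet. This count matters most, because FRAX treats one fracture and several alike. Any two qualifying fractures count as multiple, even if neither involves the hip or spine.

2. Mark clinical vertebral fractures separately, because even one carries more MOF risk than FRAX allows for. The factors below are not established for symptomless fractures seen only on imaging.

3. Run Canadian FRAX with femoral neck density, answering "yes" to prior fracture if any qualifies. The factors are not established for other national models or for scores without density.

4. Scale the output, because bone density does not absorb the missing risk. For two or more fractures, multiply MOF by 1.3 and hip by 1.7. For a single clinical vertebral fracture, multiply MOF by 1.3 and keep the hip value. Use 1.3 just once for a donor with both vertebral and multiple fractures.

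5. Keep all other scores unchanged. This includes a lone hip fracture, for which the ordinary estimate is adequate.

6. Assign categories last, using 20% for MOF and 3% for hip. A donor with three fractures and scores of 14% and 2.4% moves to 18.2% and about 4.1%. Without scaling, that serum could be sent out as a lower-risk control.

7. Store the original scores for sensitivity analyses. The factors have only internal validation, mostly in women. The hip factor is imprecise, and the excess after exactly two fractures may be smaller.

8. Check the labels when follow-up permits, since our donors may differ from referral patients. Within each history group, divide observed ten-year cumulative incidence, with death as a competing risk, by mean adjusted probability. The ratios should be near one.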